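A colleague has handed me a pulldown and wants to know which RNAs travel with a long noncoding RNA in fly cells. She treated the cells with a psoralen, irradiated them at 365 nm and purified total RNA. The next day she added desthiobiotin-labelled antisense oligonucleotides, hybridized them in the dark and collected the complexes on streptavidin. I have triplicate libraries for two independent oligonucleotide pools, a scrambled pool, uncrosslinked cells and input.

Photocrosslinking can turn a fleeting contact into a permanent one, provided the partners are together while the light is on. That is why I would worry about a diazirine probe with desthiobiotin already attached. Its tag or linker may draw it onto unrelated RNAs, creating enough covalent background to hide a target that still competes normally. For such a probe I would use an alkyne and click the tag on later.

Here the desthiobiotin arrived a day after irradiation, on oligonucleotides handled in the dark. It had no opportunity to influence the crosslinks. A click step would only waste RNA, so I'll use these libraries as they are.

I'll first confirm that both antisense pools enrich the bait over input. Then I'll count reads per transcript and test each pool against the scrambled one, correcting for multiple testing. I'll keep partners that appear with both pools and depend on crosslinking, and screen them for direct complementarity to the oligonucleotides. She can follow up the strongest by RT-qPCR.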